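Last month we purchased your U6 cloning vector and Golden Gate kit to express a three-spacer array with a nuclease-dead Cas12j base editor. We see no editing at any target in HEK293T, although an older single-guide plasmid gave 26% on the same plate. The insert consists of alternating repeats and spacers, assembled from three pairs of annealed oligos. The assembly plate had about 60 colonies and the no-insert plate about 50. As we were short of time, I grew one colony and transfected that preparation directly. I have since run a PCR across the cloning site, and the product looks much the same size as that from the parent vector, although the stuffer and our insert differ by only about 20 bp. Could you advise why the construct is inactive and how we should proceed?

Your plasmid is most likely empty vector, given the similar colony counts, and that PCR cannot reliably distinguish the two.

1. Sequence the preparation from U6 to check for the stuffer.
2. If it is empty, rebuild the same design. Nuclease-dead Cas12j-8 editors can use plain arrays in HEK293T, although this is less certain for other Cas12j proteins.
3. Reduce background with fresh enzyme and a final digestion, or gel-purify the cut vector. Check the overhangs and phosphorylate the annealed oligos.
4. Aim for tenfold more colonies than the control, and sequence three before transfecting.

For quicker results, cotransfect three single-guide plasmids, which also lets you confirm that each spacer works. If a sequence-verified array trails that mixture, try another spacer order, a terminal repeat or a final HDV ribozyme before adding tRNAs between guides.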